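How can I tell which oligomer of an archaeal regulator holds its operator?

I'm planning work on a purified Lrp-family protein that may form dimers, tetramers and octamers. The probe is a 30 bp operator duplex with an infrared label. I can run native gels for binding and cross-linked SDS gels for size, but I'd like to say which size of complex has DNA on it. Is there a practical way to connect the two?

Try scanning the cross-linked SDS gel for your probe. It is tempting to skip this on the grounds that glutaraldehyde barely reacts with duplex DNA, so detergent ought to free it all. However, mildly fixed p53 carries short duplexes through cold SDS-PAGE at its single, double and triple tetramer bands. One lane then shows apparent size and retained DNA, with no guessing about which native band matches which SDS band.

That is established for purified human and mouse p53, full-length or missing the last 30 residues. Your regulator needs its own retention test, starting from the p53 recipe.

1. Put up to 2.5 µg regulator and up to 250 ng operator in 50 µl binding buffer. Avoid Tris, which consumes glutaraldehyde.
2. Set up three controls: operator alone, regulator alone, and operator with a non-binding protein. Take them through every step, including fixation.
3. Incubate on ice for 5 minutes, then at 25°C for 15 minutes.
4. Add 5 µl freshly prepared 0.25% glutaraldehyde, for about 0.025% final. Leave at 25°C for 20 minutes.
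5. Add SDS sample buffer. Do not heat, and give every sample the same time in it.
6. Load a 4–12% MOPS SDS gel with size markers. Run at 4°C and 150 V for about 3.5 hours.
7. Scan the infrared dye.
8. Stain for protein and align the images.

Judge binding from the dye, since proteins can cross-link into large species without DNA. Retention will not tell you whether the operator is attached, enclosed or reversibly bound. For specificity, compete it against a differently labelled nonspecific duplex, and for affinity, use unfixed samples.

If the stain shows no oligomers, adjust fixation and repeat. If oligomers appear without dye above the controls, the DNA either escaped or never bound, so change to a native shift. If they carry more dye than the controls, adopt the method and report which assemblies retain the operator.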